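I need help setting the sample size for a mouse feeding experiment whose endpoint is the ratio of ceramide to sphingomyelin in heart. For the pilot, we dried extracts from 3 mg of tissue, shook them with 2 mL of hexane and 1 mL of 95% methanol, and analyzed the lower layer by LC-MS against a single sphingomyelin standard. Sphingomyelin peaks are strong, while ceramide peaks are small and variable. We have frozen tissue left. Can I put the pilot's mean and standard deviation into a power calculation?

The 5% water in your methanol affects the two halves of your ratio very differently. Sphingomyelin stays in the lower layer, while ceramide signal there falls by more than half relative to anhydrous methanol. Your sphingomyelin standard cannot see that loss. The pilot ratio is therefore biased low, and weak peaks may be inflating its scatter, so you could end up ordering more mice than you need.

Repeat the pilot from the frozen tissue, using 2% water. That removes most triglycerides and cholesteryl esters at a cost of only about a quarter of the ceramide signal.

1. Spike the tissue with deuterated ceramide as well as the sphingomyelin standard, then extract and dry it. Standards correct the ratio, but only better recovery and less dilution will strengthen the peaks.
2. Test a pooled extract first, because the loss estimates rest on mouse pancreas alone. Run triplicates at 0%, 2% and 5% water, and measure both layers.
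3. Calculate each class's methanol share as M/(M + H), using methanol and hexane amounts corrected for dilution and response. Check that the standards follow the endogenous lipids, and adopt the lowest water content that removes enough triglyceride.
4. Assuming that is 2%, give each extract 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water by volume. Vortex for three 30-second periods and spin for five minutes.
5. Save the hexane, evaporate the bottom layer under nitrogen at 30°C, and redissolve it at a higher concentration than crude extract would allow.
6. Quantify each class against its own standard, form the ratio for each mouse, and use the new mean and standard deviation in your power calculation.

Do not simply double the old ceramide values. Your absolute recovery is unknown, and rescaling would leave the relative noise unchanged.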